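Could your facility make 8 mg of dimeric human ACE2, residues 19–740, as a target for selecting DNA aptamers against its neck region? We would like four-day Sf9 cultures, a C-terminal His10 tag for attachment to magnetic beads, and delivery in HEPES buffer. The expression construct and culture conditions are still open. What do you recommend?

You would be storing an enzyme with something it can cut throughout production. Unchecked reactions steadily consume the original species, and later care can't restore it. The cofactor NADP, for instance, probably degrades in ordinary cell extracts, so it needs stabilising from the outset.

Your perishable component is the tag, without which protein would miss both our column and your beads. Wild-type ectodomain is secreted normally, but its carboxypeptidase activity probably removes the tag during culture.

Since you need no activity, we recommend T371W, which blocks the substrate pocket while preserving the dimer. One litre should give about 10 mg. We would omit EDTA, as protecting the tag that way gives 1 mg/L or less, then harvest at 96 hours and purify on nickel.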